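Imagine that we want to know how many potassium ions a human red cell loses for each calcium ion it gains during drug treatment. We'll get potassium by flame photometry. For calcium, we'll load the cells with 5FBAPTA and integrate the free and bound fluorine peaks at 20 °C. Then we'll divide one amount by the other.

Notice the temperature behind our denominator. Calcium entry gives these cells a broad third peak, near 7.3 ppm, that we see at 37 degrees and miss at 20. In warm lysates it makes up about a third of the calcium-dependent signal, so counting it lowers our ratio appreciably, though I can't guarantee that brings us closer to the truth. We'll therefore wash, freeze-thaw and record at 37 degrees. We'll add the broad and ordinary bound areas, divide by all three, and multiply by total chelator. The increase over matched controls will be our denominator.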